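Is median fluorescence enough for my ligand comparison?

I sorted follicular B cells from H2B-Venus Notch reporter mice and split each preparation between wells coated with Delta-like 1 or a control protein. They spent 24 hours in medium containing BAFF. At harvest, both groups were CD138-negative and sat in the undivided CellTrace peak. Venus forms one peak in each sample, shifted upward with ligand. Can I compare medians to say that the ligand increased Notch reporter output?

Comparing medians is the standard approach, and its weakness is that Venus brightness can reflect cell state as well as signaling. That matters when B cells divide and become plasmablasts, since cells with more CD138 are more often dim even in the same generation. It also matters for marginal zone preparations, where about half the cells start dim despite high Hes1.

Your cells are follicular, undivided and CD138-negative in both conditions. Resting follicular cells retain the reporter, and each pair of wells came from the same starting population. With a single Venus peak, the median is a sensible summary, so go ahead.

Gate live singlets and use identical acquisition settings throughout. Subtract the median of comparable reporter-negative cells from each sample's median. Average any replicate wells, calculate the ligand-minus-control difference for each mouse, and report the mean paired difference with its confidence interval.

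A consistent increase supports your statement that the ligand raised reporter output. Because the protein is long-lived, describe it as accumulation over the 24 hours of culture.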